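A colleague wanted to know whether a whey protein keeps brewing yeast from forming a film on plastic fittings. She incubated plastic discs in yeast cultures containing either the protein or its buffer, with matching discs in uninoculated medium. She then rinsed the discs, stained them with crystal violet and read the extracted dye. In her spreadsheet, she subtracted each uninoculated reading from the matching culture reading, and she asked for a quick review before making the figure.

Subtract the same blank, the discs in sterile medium with buffer, from both sets of cultures, and compare them across independent runs. Protein can leave more stain on sterile plastic than on plastic incubated with cells, so her matched subtraction may remove background the cultures never had and create false inhibition. Report sterile protein minus sterile buffer separately as interference, and distrust any increase smaller than that. Whether this happens with yeast is uncertain, so plot all four raw groups. Sterile protein discs that clearly outstain treated cultures rule out her correction.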